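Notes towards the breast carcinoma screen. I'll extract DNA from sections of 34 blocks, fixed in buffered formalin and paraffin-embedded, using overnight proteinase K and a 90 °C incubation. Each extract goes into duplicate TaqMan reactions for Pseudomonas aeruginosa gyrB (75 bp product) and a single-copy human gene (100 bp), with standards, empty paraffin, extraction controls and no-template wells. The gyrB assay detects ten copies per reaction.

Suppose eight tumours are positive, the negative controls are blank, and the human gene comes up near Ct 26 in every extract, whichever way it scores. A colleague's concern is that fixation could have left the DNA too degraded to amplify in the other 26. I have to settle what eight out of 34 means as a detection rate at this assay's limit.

Formalin crosslinks and modifies DNA as well as preserving tissue, and hot wax and storage add damage, so the colleague's mechanism is real. Overnight proteinase K and the 90 °C step release DNA and reverse much of the crosslinking, although heat causes some further breakage. To explain the 26 negatives, damage would have to leave those extracts with almost no amplifiable 75 bp stretches. Yet a longer, more vulnerable 100 bp human target appears near Ct 26, roughly thousands of copies, in positives and negatives alike. Even a tenfold extra loss would delay it by about 3.3 cycles.

Residual wax, dewaxing solvent, ethanol or active proteinase could inhibit the polymerase. The heating step largely inactivates the proteinase, however, and the matching human Ct values show no meaningful extra inhibition in the negative extracts.

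The human control does not directly measure release of DNA from fixed bacteria. That would matter more for spores or thick-walled organisms, but P. aeruginosa has a thin Gram-negative wall, and overnight digestion followed by heating should open it adequately. Its DNA experienced the same fixation as the host's, with no evident reason for much greater damage. Some loss is inevitable and would chiefly affect samples already close to the limit. The blank paraffin, extraction and no-template controls meanwhile support the eight positives.

Eight of 34 therefore stands as a detection rate of about 24%, with a Wilson 95% confidence interval of roughly 12% to 40%, at a limit of about ten amplifiable gyrB copies per reaction. The other 26 contained amplifiable DNA and should be reported as having no P. aeruginosa DNA detected at that limit. Lower amounts remain possible, but the results do not support treating those samples as failures caused by degradation.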